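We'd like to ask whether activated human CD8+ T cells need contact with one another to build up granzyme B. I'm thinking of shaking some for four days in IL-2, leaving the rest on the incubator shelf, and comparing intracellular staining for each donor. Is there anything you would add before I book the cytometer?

Add surface CD25 and ICAM-1. Their levels can drop on rocked human CD4+ cells even with IL-2 present, with plate format a possible contributor, and a similar change could influence your granzyme result. Experience differs from lab to lab, so look directly in your CD8+ cells.

Give the shelf and shaker arms the same plates, volume, density and feeds, then compare both markers' live-cell intensities within donors. If they match, analyze granzyme as you intended. Should either rise or fall, write that shaking and cell state may share responsibility with lost contact.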